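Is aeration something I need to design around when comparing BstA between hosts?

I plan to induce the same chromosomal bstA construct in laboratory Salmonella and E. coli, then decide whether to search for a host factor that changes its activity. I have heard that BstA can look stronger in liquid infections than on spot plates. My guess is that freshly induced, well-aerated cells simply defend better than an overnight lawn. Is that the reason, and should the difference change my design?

Yes, design around it. In laboratory enteric hosts such as E. coli, BstA induced from the chromosome frequently gives more protection in liquid than in spot assays. Your explanation is possible, but it has not been demonstrated. Another candidate is that infected cells release fewer phage, still enough for a plaque, and the shortfall compounds over successive rounds in broth. You need not settle this to proceed.

Run both assays in both hosts. A faint plate effect in one species could otherwise send you hunting for a missing factor in cells that defend well in liquid. Nor can you apply a fixed correction, since some phages that escape BstA on Salmonella lawns escape in liquid too.

1. Prepare three independent cultures of each host, with matching premature-stop controls. Check that expression does not slow uninfected cells.
2. Bring stationary cultures to OD600 0.4 by dilution in LB. If using lambda, P1 or phi80, grow cells up to 0.4 instead, and put 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 in the infections and lawns.
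3. Give the inducer 15 minutes at 37°C, and run your spot assays alongside.
4. Add phage to 0.2 mL of culture at a final 100–1000 PFU/mL. Shake for 2–4 hours at 37°C, using 30°C for phi80.
5. Add 20 μL of chloroform, vortex, centrifuge and titer on a susceptible strain with no defense.
6. Calculate final titer over input titer, then divide the control's ratio by the BstA strain's ratio. If control phage has scarcely grown or has hit its ceiling, repeat with another dose or time.

Compare hosts within each assay, using the same phage wherever possible, because otherwise host and phage differences are confounded. Hold off on the host-factor search until those matched comparisons show a reproducible difference between the species.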